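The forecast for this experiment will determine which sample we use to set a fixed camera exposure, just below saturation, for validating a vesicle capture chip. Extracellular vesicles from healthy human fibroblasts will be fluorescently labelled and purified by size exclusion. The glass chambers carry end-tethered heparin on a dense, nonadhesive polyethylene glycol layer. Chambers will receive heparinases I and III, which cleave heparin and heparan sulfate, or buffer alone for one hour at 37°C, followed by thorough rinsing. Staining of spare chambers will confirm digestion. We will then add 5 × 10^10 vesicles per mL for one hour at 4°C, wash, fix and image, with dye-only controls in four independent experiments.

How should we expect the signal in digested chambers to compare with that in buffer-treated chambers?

The enzymes act on the chambers before any vesicles arrive, so what changes is the capture surface. Fibroblast vesicles carry heparin-binding proteins, including fibronectin, and should stick to intact heparin. Heparinase I cuts its highly sulfated regions, while heparinase III cuts less sulfated ones. Because each chain is tethered at one end, a single cut releases everything beyond it. Rinsing should therefore leave short stubs with far fewer binding sites.

Could digestion instead uncover a stickier surface and raise the signal? That would be plausible over bare glass or an adhesive protein coating. Here the underlying layer is dense polyethylene glycol, which resists adsorption and is not a substrate for these enzymes. Removing heparin should expose a poorer surface for attachment, so I dismiss that reversal.

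Residual enzyme might attack heparan sulfate on the vesicles, or released fragments might compete for binding. Thorough rinsing removes most of both, and incubation at 4°C slows any remaining enzyme. Competition would in any case lower the digested signal further. The cold should not prevent capture, since binding to heparin is largely electrostatic and needs no metabolic energy.

I then wonder whether 5 × 10^10 vesicles per mL could mask the difference. That is about 80 pM in particles, and attachment depends on several weak contacts acting together. Incomplete digestion could leave enough contacts to narrow the gap, but the spare chambers check digestion, and fewer sites should not capture more vesicles. Dye aggregates could similarly add background, which size exclusion reduces and the dye-only controls would reveal. Neither gives me a reason to reverse the order.

I expect the digested chambers to be clearly dimmer than the buffer-treated ones, probably with some residual signal above the dye-only background. I am confident about the direction, though less sure of the size. Set the exposure just below saturation on the buffer-treated chambers containing labelled vesicles, and hold it fixed throughout.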